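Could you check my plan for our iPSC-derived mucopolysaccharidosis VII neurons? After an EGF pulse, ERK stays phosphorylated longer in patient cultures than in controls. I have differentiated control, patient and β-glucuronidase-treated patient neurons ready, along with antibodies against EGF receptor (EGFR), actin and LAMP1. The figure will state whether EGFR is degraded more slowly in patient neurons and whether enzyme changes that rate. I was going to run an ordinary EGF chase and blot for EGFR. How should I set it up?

An EGFR decay curve arises as stimulated receptor is internalized, sorted, delivered to lysosomes and digested. The blot records the combined outcome of those steps for that particular protein.

Trouble comes when people use the curve to speak for receptor degradation generally. Neurons with this disease can clear EGFR normally while failing to clear the lipid-raft receptor CAR, a defect that enzyme can correct. A general claim would require receptors with different entry routes. Your figure, however, concerns EGFR itself, and you are measuring it in the neurons you care about. Your ordinary chase is the right experiment.

1. Prepare matched wells of all three groups for every harvest, and pilot the conditions in control neurons until you see clear receptor loss.
2. Start by binding EGF at 200 ng/mL for 15 minutes at 4°C. Change to ligand-free medium at 37°C so that uptake begins together.
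3. Harvest at 0, 0.5, 4 and 24 hours, adding points around the time when your ERK signals diverge.
4. Blot for total EGFR and actin, keeping both signals within the linear range.
5. Calculate percent remaining as 100 × (EGFR/actin at time t) ÷ (EGFR/actin at baseline), using each group's own baseline.
6. Repeat with independent differentiations. Compare patient with control curves for the disease effect, and treated with untreated patient curves for the enzyme effect.
7. Include a lysosomal inhibitor control to confirm that the loss depends on lysosomes. If patient cells are slower, use surface labeling and EGFR staining with LAMP1 to examine uptake and delivery, since total-protein blots cannot locate the delay.

If the curves match with reasonably tight uncertainty, report that EGFR degradation is preserved and look elsewhere for the cause of the prolonged signal. If the patient curve lags, report slower EGFR degradation and state whether enzyme corrects it.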